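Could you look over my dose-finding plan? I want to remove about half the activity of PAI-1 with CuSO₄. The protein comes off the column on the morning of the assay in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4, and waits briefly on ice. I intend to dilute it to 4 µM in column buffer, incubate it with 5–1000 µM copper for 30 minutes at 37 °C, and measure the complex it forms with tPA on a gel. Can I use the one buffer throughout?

Yes, you can. A separate challenge buffer is needed when PAI-1 is held in strongly stabilising salt, around 250 mM ammonium sulfate, because that also suppresses the response to copper. Your column buffer contains 100 mM, which is already suitable for the challenge, so go ahead as planned.

Make the copper dilutions in column buffer and correct their pH before they meet the protein. Include a tube without copper, and stagger the starts so that every sample gets the same 30 minutes. Then add equimolar tPA, run non-reducing SDS-PAGE and measure the complex bands.

Subtract background and express each band as a fraction of the incubated copper-free sample. This accounts for spontaneous latency, which costs roughly a quarter of the activity during the incubation. Plot those fractions against the logarithm of copper concentration and read off the dose at one half.

Something near 150 µM is a reasonable first guess, though only a rough one. Place a few extra points around it, and confirm your chosen dose with a second run.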